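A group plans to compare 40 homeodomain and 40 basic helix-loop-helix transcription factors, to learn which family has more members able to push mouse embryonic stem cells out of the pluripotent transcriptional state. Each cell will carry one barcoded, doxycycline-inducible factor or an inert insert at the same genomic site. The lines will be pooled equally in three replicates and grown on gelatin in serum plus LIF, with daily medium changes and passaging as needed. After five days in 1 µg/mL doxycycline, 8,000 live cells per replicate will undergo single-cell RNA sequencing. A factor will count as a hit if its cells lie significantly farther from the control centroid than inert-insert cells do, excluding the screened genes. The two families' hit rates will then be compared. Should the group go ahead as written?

Let's start with how many cells we get. With 80 factors and one control, 8,000/81 is about 100 cells per line per replicate, or 300 overall. That is plenty for a large transcriptional shift, provided the pool stays balanced.

But would it? Cells leaving pluripotency often divide more slowly, and we are keeping them in conditions that favour those that stay. If we assume a 14-hour doubling time, a factor that arrests cells after one day costs them 96/14, or about seven doublings. That is roughly a 128-fold disadvantage, leaving 300/128, or two or three cells across the experiment. Even with 24-hour doubling, we lose four doublings and keep only 300/16, or about 19. Medium changes and passaging could also remove cells that detach or replate poorly.

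So our strongest factors could be scored as negatives, either because too few cells remain or because those remaining failed to induce. The shared integration site evens out expression, and excluding the screened genes prevents trivial hits, but neither restores missing cells. Replicates would simply repeat the loss.

Could it cancel between families? We can't assume so. Proneural and myogenic bHLH factors promote cell-cycle exit, so that family might be penalised more, possibly enough to reverse the ranking. Nor can we count every depleted line as a hit, since plain toxicity also depletes.

Would an earlier harvest help? At 48 hours, the same arrest costs 24/14, or 1.7 doublings. That is about threefold and leaves around 90 cells, although slow-acting factors may still need five days.

We shouldn't go ahead as written. We should add a 48-hour harvest, before any passaging and including viable floating cells, and count a factor that shows a shift with loss of the pluripotency programme at either time. We should also count barcodes in genomic DNA before induction and at both harvests, treating lines that vanish without a readable state as unresolved. I'm fairly confident that some real hits will be badly depleted by day five, but much less sure that this would change which family wins.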